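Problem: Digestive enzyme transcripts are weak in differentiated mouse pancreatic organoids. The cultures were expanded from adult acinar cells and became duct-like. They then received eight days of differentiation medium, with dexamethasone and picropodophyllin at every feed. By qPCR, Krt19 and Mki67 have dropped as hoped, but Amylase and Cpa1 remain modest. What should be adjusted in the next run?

In these cultures, the strong late rise in enzyme mRNA follows removal of the drugs that started redifferentiation. After day 4, dexamethasone suppresses Amylase and Cpa1, and picropodophyllin suppresses at least Amylase. Krt19 and Mki67 fall whether or not you withdraw the drugs, so a poorly maturing culture can look successful.

Give 10 µM dexamethasone and 0.2 µM picropodophyllin together in EGF-free differentiation base on days 0 and 2. On days 4 and 6, exchange all the medium for base containing neither drug, and harvest on day 8. Avoid partial changes, which leave both drugs behind.

To verify the fix, run this schedule beside continuous treatment and base alone, collecting RNA on days 0, 4 and 8. Let Amylase and Cpa1 decide between them. Repeat with several mice, because the timing evidence is limited and four days may not be the best duration.

If expression stays weak, try an earlier passage. Recovery fades with passaging and is only partial even with the right schedule.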